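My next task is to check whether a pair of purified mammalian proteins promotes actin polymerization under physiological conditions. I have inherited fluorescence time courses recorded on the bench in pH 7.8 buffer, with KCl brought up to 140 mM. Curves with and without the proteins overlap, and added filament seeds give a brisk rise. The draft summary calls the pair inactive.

I cannot sign off on that yet, because only the salt resembles a cell. Salt can erase nucleation in cool, alkaline buffer, whereas warmth and neutral pH favor assembly and sometimes restore it. I will set 37 °C, pH 7.0 and 100 mM KCl together, moving toward 150 mM if I see stimulation. The seeds vouch only for the actin, so I also need the pair tested at 25 mM KCl, pH 7.8 and 20 °C. If neither condition beats its own actin-only maximum slope, I will suspect the preparation or its activation.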